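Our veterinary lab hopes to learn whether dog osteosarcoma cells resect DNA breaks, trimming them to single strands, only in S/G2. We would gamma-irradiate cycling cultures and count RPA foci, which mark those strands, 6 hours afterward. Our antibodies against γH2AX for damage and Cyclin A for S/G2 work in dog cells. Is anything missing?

**Best answer:** One late fixation is customary, but it cannot show which cells started first. In human U2OS and RPE-1 cells cut using I-PpoI nuclease mRNA, resection is mainly in S/G2 for 2 hours and appears in G1 by about 4. Whether irradiated dog cells follow suit is an open question, and if they do, you could overlook a stage difference.

Fix at 0, 1, 2, 4 and 6 hours. Compare RPA foci per damaged cell by Cyclin A status, against unirradiated backgrounds. Use the first time when both groups are damaged and either exceeds RPA background, and report later G1 signal separately.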